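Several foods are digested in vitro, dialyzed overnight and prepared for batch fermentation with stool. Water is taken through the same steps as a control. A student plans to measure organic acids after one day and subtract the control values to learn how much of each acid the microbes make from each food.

1. Does finishing above the control establish production?

No. Food acids can survive dialysis, and the water control lacks them. An acid such as formate could start high, fall and still finish above the control.

2. What should the student do?

She should sample every vessel immediately after inoculation. For each acid, she should calculate ΔC = C(end) − C(0), then take ΔC(food) − ΔC(control) as the food's net effect.

3. Can similar foods share a starting value?

No. Carryover can differ between similar products, so each needs its own measurement.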